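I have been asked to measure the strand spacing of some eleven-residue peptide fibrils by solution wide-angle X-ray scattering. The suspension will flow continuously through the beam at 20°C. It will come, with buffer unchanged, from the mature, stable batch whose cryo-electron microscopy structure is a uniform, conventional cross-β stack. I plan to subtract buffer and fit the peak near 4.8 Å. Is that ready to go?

Beam damage would be the first objection, but flow keeps replacing the exposed material. I am more interested in my reliance on one signal, since selective methods overlook forms that don't suit them. Detergent gels, for example, miss protein assemblies that the detergent dissolves.

The equivalent here would be β-sheet fibrils that give no 4.8 Å reflection, sometimes showing a possible stacking peak near 6 Å. That requires an unconventional packing, perhaps an oblique one. But this very batch is conventional cross-β, with strands repeating straight along the fibril axis, which is the textbook source of the reflection.

So the plan is ready. I'll collect sample and buffer in the same cell, subtract, fit the peak near q = 1.31 Å⁻¹, and report d = 2π/q as the strand spacing, with its fitting uncertainty.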